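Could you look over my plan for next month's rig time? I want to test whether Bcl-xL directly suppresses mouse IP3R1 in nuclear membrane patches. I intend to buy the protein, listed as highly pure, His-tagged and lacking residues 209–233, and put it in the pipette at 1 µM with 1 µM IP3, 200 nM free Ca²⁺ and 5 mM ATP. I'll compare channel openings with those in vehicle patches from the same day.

Buying the soluble form is the usual shortcut, but at your dose it will miss inhibition that full-length Bcl-xL produces. The deleted residues are its membrane anchor. The remainder folds well, so quality checks won't flag it, and although purified Bcl-2 works without an anchor, you can't extend that to Bcl-xL.

Obtain residues 1–233 instead. Ask for intact mass or isoelectric focusing data, because bacterial production sometimes clips the tail without any sign on a standard gel.

Before your rig time, try 8–500 nM on dye-loaded liposomes with 100 nM Bax and 20 nM cBid. Around 20 nM should halve release relative to wells without Bcl-xL.

Keep your recording solution. Compare both forms at equal doses with vehicle, and add purified anchorless Bcl-2 as a positive control. Include 100 nM IP3 too, since reports of sensitization remain unresolved.

If neither form inhibits, check membrane activity, agonist and the control. Whether more truncated protein would inhibit the channel is unknown, so test that before describing it as inactive. Build the main experiment around verified full-length protein.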